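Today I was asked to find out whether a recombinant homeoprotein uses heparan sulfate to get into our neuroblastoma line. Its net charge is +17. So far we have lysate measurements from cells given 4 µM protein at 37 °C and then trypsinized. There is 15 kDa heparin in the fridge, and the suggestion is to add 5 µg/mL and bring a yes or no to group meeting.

A lysate signal is the sum of everything that got inside, whether it crossed the membrane directly or sits in an endosome. Heparin can push that sum both ways. It keeps protein off the cell surface, but scarce long chains can also collect protein into micrometre-sized particles that seem to be readily endocytosed. Uptake can then climb severalfold, and trypsin cannot strip what is already inside. One dose could hand me a false no.

First I need the protein-to-chain ratio, R. Heparin at 5 µg/mL divided by 15 kDa is 0.33 µM, so R is 12.

Next comes the capacity of a chain, n. Scaling from about 55 charges at 12 kDa gives about 69, and dividing by 17 gives roughly four. Calorimetry would be firmer. R reaches n at 15 µg/mL and n/3, the starting point for a competition control, at 45.

The decisive step is to dose across that range, at 0, 1.5, 5, 15, 45 and 135 µg/mL. Having R above n only makes enhancement possible. Low doses can inhibit with other cationic peptides, and why labs differ is unknown. I will choose replicate numbers once I have located any crossover.

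Alongside this, I will examine the protein by dynamic light scattering with no heparin, a little and a lot. Nothing gets spun or filtered on its way to the cells.

Any dose that raises uptake gets repeated at 4 °C, where endocytosis is blocked and I expect inhibition. It needs its own cold baseline, as chilling alone may cost about half the signal. I will also substitute a 20-sugar fragment, which should neither aggregate the protein nor boost it.

The mechanism is not firmly established, so I want the particle, cold and fragment checks to agree before invoking it. Even then, I could not claim more protein in the cytosol. For the yes or no, I will pair excess heparin with heparinase treatment.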